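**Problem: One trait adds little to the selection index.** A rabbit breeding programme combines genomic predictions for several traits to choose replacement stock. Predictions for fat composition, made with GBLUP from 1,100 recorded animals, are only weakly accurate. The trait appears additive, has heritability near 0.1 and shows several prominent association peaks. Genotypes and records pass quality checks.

**Possible cause:** Besides having little data, you may be leaving sparsity unused. GBLUP gives markers under the peaks no more prior variance than any others. For an additive trait with about 50 QTL, a tuned random forest can do modestly better. Low heritability and a reference this small strengthen the case for trying it.

**Check:** QTL number is decisive, as forests weaken with more loci while GBLUP is largely unaffected. Simulate your population with 50, 100 and 5,000 QTL, tune on a spare replicate, and predict descendants with both models in 20 matched replicates. Compare correlations with true breeding values using paired differences and standard errors. Use the variance under your peaks to identify realistic cases. Do not skip this, because the cutoff has been established for only one simulation design.

**Fix:** Switch this trait only if the forest wins in those cases, and retain GBLUP for polygenic traits. Before building the index, regress true on predicted values and multiply the centred forest predictions by that slope. It usually exceeds one, so unscaled predictions would leave the trait underweighted.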